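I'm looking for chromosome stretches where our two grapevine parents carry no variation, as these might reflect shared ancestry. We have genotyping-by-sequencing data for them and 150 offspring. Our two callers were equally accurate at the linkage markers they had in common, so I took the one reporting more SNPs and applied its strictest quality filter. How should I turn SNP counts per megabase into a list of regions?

Those stretches could be filled in by miscalled heterozygotes, which can pass strict filters and which linkage markers won't reveal. Begin by reassessing both complete call sets.

Label sites AA×AA when under 20% of vines are heterozygous, and AA×aa when over 80% are. Split the rest into AA×Aa (minor allele frequency up to 0.37) and Aa×Aa. Total the impossible genotypes within each label, paying most attention to AA×AA, where any minor allele counts. Pick your caller at cutoffs giving equal numbers of segregating calls. Then exclude AA×AA sites and look for well-covered windows lacking SNPs.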